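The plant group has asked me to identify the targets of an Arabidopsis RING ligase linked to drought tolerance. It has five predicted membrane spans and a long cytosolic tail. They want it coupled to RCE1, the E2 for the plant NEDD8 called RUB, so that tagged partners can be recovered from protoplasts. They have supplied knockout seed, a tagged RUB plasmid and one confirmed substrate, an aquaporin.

The decision that matters most is how much ligase to include. Keeping all five spans feels safe because the aquaporin lives in a membrane. Yet preserving that architecture can leave a fusion almost inactive despite normal accumulation, and a free cytosolic fragment can sometimes label a membrane target. Easier access to the E1 or substrate might explain this, though that is unproven.

I will make three RCE1 fusions together, none containing the RING. One gets the smallest tail domain likely to bind substrates or ubiquitin chains, another gets that domain plus its neighbor, and the third gets the whole remaining protein. I won't exclude a domain because its annotation mentions only ubiquitination machinery.

In knockout protoplasts carrying tagged RUB, I will confirm expression and ask two questions. Do conjugates rise above the unfused-ligase baseline? Does the aquaporin become modified? A construct needs two yeses before I scale up.

This reasoning is borrowed from one mammalian ligase. If ours grips its targets within the bilayer, the tail pieces may fail, and the aquaporin blot should warn me.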